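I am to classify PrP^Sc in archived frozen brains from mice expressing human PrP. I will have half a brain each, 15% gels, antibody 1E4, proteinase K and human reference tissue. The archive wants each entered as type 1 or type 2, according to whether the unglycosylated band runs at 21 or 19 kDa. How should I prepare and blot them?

Each entry will hang on a single band position, in a digest that may hold several related fragments. If two things can occupy that position, I will see whichever I was told to look for. Plasmid counting has this weakness: a circle, once cut open, can run with a linear plasmid of similar length and go unnoticed.

What else could occupy 19 kDa? In human brain probed with 1E4 after 5–10 µg/ml protease, type 1 can, and so can protease-sensitive abnormal PrP. I wouldn't have guessed that less cutting could give a smaller band. Probably the antibody prefers a short species that only survives gentle treatment. I don't know that mice behave alike, but if they do, a mild digest would put false type 2 entries in the archive.

So I need to establish the dose before typing anything. I'll digest equal aliquots at 0, 5, 10, 25, 50 and 100 µg/ml for an hour at 37 °C, alongside both human types and uninfected mouse brain, and obtain 3F4 for parallel blots. A shift from 19 to 21 kDa would confirm my suspicion and support type 1. I'll enter types only from bands persisting above 25 µg/ml, with correct references and a blank negative. Anything visible only at low doses goes down as undetermined.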